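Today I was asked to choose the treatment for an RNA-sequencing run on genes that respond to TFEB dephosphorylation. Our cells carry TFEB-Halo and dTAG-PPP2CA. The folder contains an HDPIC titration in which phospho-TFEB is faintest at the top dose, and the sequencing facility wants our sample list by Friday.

Picking the faintest lane could give me a transcriptome of TFEB loss. Chloroalkane bridges can deplete TFEB-Halo without detectably dephosphorylating it. Before booking, I will measure total TFEB/loading control and phospho/total TFEB in matched active, H118Q and tag-only lines. I need a shift or lower phospho/total ratio that depends on compound and active enzyme together. If TFEB merely fades, I will move to bromoTAG-TFEB and non-covalent BDPIC, which lets this same phosphatase act rapidly. I will validate 100 nM for two hours the same way, then sequence.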